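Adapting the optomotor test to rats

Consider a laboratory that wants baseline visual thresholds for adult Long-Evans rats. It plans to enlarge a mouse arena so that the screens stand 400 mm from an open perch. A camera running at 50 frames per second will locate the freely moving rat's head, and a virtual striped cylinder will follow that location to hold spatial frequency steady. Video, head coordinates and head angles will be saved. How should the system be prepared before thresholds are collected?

Geometry favors moving the cylinder immediately, but the animal sees that movement too. Mice appear agitated when recentering is too quick, and sometimes a cycle develops in which a flinch moves the cylinder and the movement brings another flinch. Startle at the sudden shift is the likely reason, although jumps caused by mistracking may be the true trigger.

This behavior is known in young male C57BL/6J mice on one four-monitor system. There, low-pass filtering ends the cycle and gives normal acuity values. It has not been shown to outperform better tracking, and whether unfiltered recentering alters acuity is unsettled. In rats, provide for the problem and check for it.

1. Set the cylinder's center to the mean of the latest N head positions. Do not pass stripe rotation or scoring angles through this average.
2. Begin near N = 20, a workable mouse value, which spans 0.4 seconds on this camera.
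3. Log head and center positions with live rats, since a recording cannot respond to the screens. Raise N gradually while shifts and flinches keep provoking one another.
4. In a few rats, interleave repeated one-minute trials with immediate recentering, averaged recentering and a stationary center. Count isolated startles and cycles from video, because tracker faults can resemble flinches.
5. If rats are agitated even with a stationary center, look for another disturbance first. If immediate recentering is consistently as calm as the stationary center, omit the filter. If it is worse, increase N until averaged trials are that calm. This tells you whether filtering helps, without identifying the trigger.
6. Estimate the price of lag by dividing the head's offset from the center by the screen distance. At 12 mm and 400 mm, spatial frequency is off by up to about 3%.

Unless the check shows that filtering is unnecessary, adopt the shortest window that keeps the rats calm, and use it for every animal.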